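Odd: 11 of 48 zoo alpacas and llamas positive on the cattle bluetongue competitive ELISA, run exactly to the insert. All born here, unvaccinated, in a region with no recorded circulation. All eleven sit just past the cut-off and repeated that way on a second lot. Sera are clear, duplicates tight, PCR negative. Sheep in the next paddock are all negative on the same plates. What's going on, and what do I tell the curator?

These are most likely false positives from applying a cattle serum dilution and cut-off to camelids. At that concentration their serum may slightly hinder binding of the kit's antibody, nudging the upper end of the negative population over the line on any kit lot. Real infection usually gives at least some strong positives, and midges would probably have reached the sheep too.

Less likely is cross-reaction with a related orbivirus such as EHDV. Old bluetongue exposure comes last, though negative PCR only argues against current or recent infection.

I'd settle it in this order:

1. Plot all 48 values alongside the sheep. One shifted camelid distribution with its tail crossing the cut-off suggests a species effect. A separate cluster, especially of older animals or ones that have been away on loan, makes real antibody more plausible.
2. Send the eleven and about five negative herdmates to the reference laboratory for a different ELISA format, with neutralisation and EHDV testing if they react. About 1 mL each is usually ample. Phone first, and speak to the official veterinary service today, because bluetongue is notifiable and even doubtful serology may need reporting.
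3. If doubt remains, rebleed after three to four weeks and run the pairs together. Stable borderline values argue against recent infection. Test any cattle on site too, as they make better sentinels than sheep.
4. For future screening, ask the manufacturer for camelid data. Diluting further may remove the background, but needs checking for this kit. Run a few dozen sera from an unexposed herd elsewhere, plus confirmed camelid positives, at the insert's dilution and three further doublings. Among dilutions giving no false positives, provisionally take the one detecting the most true positives. If none works, validate a camelid cut-off or change kits. Don't change the dilution or move the line using these 48 alone, since weak real antibody dilutes away too.

To the curator I'd say: "Eleven animals gave borderline results on a screening test designed for cattle. We found no virus, the neighbouring sheep are negative, and a quirk of the test is much the likeliest explanation. We're getting independent confirmation. They need no treatment or isolation, but please hold any transfers until we hear back."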